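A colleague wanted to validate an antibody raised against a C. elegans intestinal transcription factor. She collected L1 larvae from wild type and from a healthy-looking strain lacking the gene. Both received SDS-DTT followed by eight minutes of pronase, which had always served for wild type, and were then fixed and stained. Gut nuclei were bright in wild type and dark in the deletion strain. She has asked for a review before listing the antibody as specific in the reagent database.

The dark larvae do not yet establish specificity, because antibody may never have entered them. Strains without any known cuticle defect can differ widely in their response to pronase. Some are ready in 7 minutes, others take 15–30, and an occasional one resists even that. An unopened deletion strain would make a nonspecific antibody look excellent. Lengthening both digestions could destroy the wild type, so the repeat should bring each tube to the same physical state.

1. Prepare matched pellets of about 5 µL, never above 40 µL, and wash them in water.
2. Treat for exactly 2 minutes with 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose). Add 800 µL egg buffer, spin for 1 minute at 16,000 × g, and wash five times in egg buffer.
3. Digest at room temperature in 100 µL of 15 mg/mL pronase E in egg buffer, with a few passes through a 25-gauge needle each minute.
4. **Look at 1–2 µL from each tube every few minutes, and end that tube's digestion once fragments and single cells become more numerous.** The cells look like dust at 100×. This is the essential change, and dissociation should remain partial.
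5. Stop with 900 µL L-15 containing fetal bovine serum and note the time. Spin for 3 minutes at 1,300 × g, wash twice in that medium, and fix.
6. Co-stain with an antibody against an unrelated nuclear protein, and score only animals whose gut nuclei show that control.

If the control stains the deletion strain and the new antibody does not, specificity is supported. If the larvae remain whole at 30 minutes, their darkness is a technical failure, and she should try an independently made deletion. The timings come from one laboratory and their effect on staining has not been systematically tested, so she should pilot both strains first.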